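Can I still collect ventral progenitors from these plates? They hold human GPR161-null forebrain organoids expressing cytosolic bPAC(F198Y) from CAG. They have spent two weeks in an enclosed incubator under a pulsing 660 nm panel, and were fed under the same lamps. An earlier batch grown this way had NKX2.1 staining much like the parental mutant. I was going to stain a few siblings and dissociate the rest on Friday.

Writing these off as dorsalised would waste usable organoids. Strongly expressed cytosolic bPAC does become a dorsalising treatment when blue light drives it for long periods, because sustained cAMP can suppress ventral fate even from outside the cilium. Your lamps emit at 660 nm, which does not activate bPAC, so these are effectively dark cultures. The F198Y variant also has little dark activity. Expect ventral content similar to the parent's or somewhat lower. Stain your siblings for NKX2.1 as planned, use that fraction to estimate the yield, and harvest on Friday.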